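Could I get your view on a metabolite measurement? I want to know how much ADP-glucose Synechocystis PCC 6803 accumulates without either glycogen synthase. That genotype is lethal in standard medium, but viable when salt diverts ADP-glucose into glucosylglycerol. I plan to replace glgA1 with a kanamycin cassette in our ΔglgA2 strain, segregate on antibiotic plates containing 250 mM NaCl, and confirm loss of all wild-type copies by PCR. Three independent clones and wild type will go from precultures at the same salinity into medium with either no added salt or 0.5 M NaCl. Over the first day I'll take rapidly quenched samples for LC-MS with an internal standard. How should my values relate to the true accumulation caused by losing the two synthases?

Your values without added salt should be a fair measure of the true accumulation, and I'd expect them to climb far above wild type over the first hours. The 0.5 M values should be much lower, because they show what remains while glucosylglycerol synthesis is drawing on the pool.

The thing I'd wonder about with a lethal genotype is whether the clones you recover have quietly acquired a suppressor. A mutation weakening glgC would cut ADP-glucose production, pass your PCR and leave you with a serious underestimate. But that becomes likely when only suppressed cells can survive segregation. You're segregating and preculturing in 250 mM NaCl, where the double mutant has an outlet and is viable, so that strong selection is removed. They first meet the lethal condition during the measurement, and a day is only a few doublings at most, far too few for a rare suppressor to take over. Three independent clones would also make an odd one stand out.

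As for the shift itself, glucosylglycerol synthesis depends on salt activating the enzyme, so the outlet should close quickly after transfer. Wild type goes through the same change, giving you the right baseline at each time point. Rapid quenching limits turnover, and the internal standard, added at extraction, corrects for losses. I'd go ahead as planned, and report the mutant's excess over wild type per unit biomass as a time course for each salinity.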